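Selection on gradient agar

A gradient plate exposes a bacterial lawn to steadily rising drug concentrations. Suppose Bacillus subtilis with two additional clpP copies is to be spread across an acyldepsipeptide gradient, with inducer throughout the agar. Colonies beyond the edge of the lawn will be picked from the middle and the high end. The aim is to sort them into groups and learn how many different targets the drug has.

Position on the gradient cannot count targets. In this strain, resistant colonies arise at roughly the single-copy frequency, about one per million cells, and carry just one mutated clpP copy. Native-copy mutants are highly resistant. Added-copy mutants are much less so, though still far above the parent. One target thus produces two classes.

Choose the inoculum for the single-copy frequency, purify colonies from both regions and measure their minimal inhibitory concentrations. Assess dosage by comparing ClpP levels with and without inducer and drug, because exposure induces the native copy until it far outproduces the other two together.

Why do the intact copies fail to keep cells susceptible? The likely explanation is that defective subunits trap normal ones in inactive complexes, as one assembly-defective variant does in purified mixtures when in excess. Whether a minority of mutant subunits suffices isn't established, so other changes could contribute in added-copy mutants. The next step does not depend on settling this: sequence every copy and its promoter in both groups before searching for another target.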